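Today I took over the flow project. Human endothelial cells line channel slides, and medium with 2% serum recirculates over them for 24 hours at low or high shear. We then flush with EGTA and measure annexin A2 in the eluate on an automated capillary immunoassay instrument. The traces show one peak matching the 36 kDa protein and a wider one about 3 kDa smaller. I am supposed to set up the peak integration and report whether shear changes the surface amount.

Integrating only the larger peak would undercount the surface pool, since the smaller one is probably the same protein missing part of its N-terminus. And one peak need not mean one product. A chymotrypsin-like activity, likely from the serum even at 2%, can supply most of it, while plasmin cuts about five residues away. The capillary could merge those fragments just as a gel does. If I inhibit only plasmin, the other enzyme carries on, and the reverse is also true.

The fix therefore belongs in the reservoir, and my plan is as follows.

1. To track newly displayed protein, I will first fill the channels with 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C, then check that the cells remain attached.
2. From the moment flow starts, the medium will hold both 0.66 µM α2-antiplasmin and 30 µM chymostatin. The latter is short-lived in water, so it goes in just before pumping.
3. Separate circuits will get each inhibitor singly or no inhibitor. I want unstripped versions too, remembering that plasmin may be harder to see in them.
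4. I will run the final EGTA eluates with a C-terminal antibody and use stripped-cell lysate to place the intact peak. If the instrument separates 30–36 kDa poorly, I will confirm on a gel.
5. I will overlay traces before integrating. A narrower or displaced fragment peak hints at a second protease, and I am satisfied only when almost nothing runs below full length.
6. Our serum and supplement will each get a chromogenic chymotrypsin substrate assay, since a little activity may be enough.
7. I will clear the perfusate at 2,000×g for 5 minutes and assay membranes pelleted at 17,000×g for 30 minutes. Antiplasmin can increase their annexin A2 signal, so protection itself may change trafficking.

The supporting evidence is just qualitative blots from one endothelial line. Step 3, at both shear levels, will tell me whether it holds here.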